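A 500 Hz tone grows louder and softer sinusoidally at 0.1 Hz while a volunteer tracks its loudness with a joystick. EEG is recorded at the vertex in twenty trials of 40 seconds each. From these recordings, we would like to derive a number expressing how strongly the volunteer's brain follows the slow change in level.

Model the recording as slow response + repeating transients + rating activity + background.

Transients recurring every ten seconds contribute at 0.1 Hz and its multiples, so remove them first by median-based filtering. Rating appears, on limited evidence, to contribute mainly at the multiples, so a harmonic sum would absorb it. That leaves the fundamental, whose background we estimate from bins 1/40 Hz away. With L denoting trial-averaged log power:

Score = L(0.1) − [L(0.075) + L(0.125)]/2.

Include harmonics only from joystick-free runs in which they persist. For sound, no reliable fundamental may remain.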